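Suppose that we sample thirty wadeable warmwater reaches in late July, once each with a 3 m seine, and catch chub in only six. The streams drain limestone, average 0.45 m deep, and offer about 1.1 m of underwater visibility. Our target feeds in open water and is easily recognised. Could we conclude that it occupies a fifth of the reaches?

Best answer: That fraction combines being present with being found. Whenever a search often fails, a widespread animal looks localised, and a single attempt can't separate the two possibilities.

Your six would therefore be a minimum, and you could mistakenly report a scarce species. Using a net doesn't protect you from the limited clarity, since seine detection declines with it too. Chub may also flee the net, although the reason for its poorer performance is unconfirmed.

Snorkeling is the better choice even at about 1 m visibility. It often detects such fish two to three times as frequently, but sometimes only equally, so don't just multiply your six. Snorkel 100 to 200 m per reach at least twice, record clarity, depth, velocity and temperature, and estimate occupancy with a model that allows for missed detections.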